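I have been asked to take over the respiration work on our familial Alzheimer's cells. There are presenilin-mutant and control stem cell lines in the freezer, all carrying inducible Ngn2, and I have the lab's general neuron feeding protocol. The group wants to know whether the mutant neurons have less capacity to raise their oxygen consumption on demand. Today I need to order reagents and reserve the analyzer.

Our feeding protocol uses ordinary B-27, whose antioxidants could make vulnerable neurons look normal. I'll order the minus-antioxidants version and use it from day 5 as the lead condition for mutants and controls alike. I also need two bookings, on days 12 and 20. Without miR-9/9* and miR-124 to hurry maturation, spare capacity may not drop until the second, whereas with them the first might suffice. This hasn't held in every lab, so I should test both supplements side by side before relying on it.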